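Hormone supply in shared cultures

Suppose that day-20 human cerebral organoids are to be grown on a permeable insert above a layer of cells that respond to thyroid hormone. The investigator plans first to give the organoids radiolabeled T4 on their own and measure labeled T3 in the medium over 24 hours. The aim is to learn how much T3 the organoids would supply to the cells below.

Medium sampling misleads when it is used to decide whether young organoids contain deiodinase-2, because their sonicates can be active even when no detectable T3 is released. Here, however, release is the quantity of interest. The lower cells can receive only what enters the medium, whatever happens within the organoid.

Collect medium at intervals, separate the labeled products by chromatography, and subtract the T3 signal of tissue-free wells. Proceed with the medium as planned, and report an absent peak as no detectable T3 supplied to neighboring cells.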